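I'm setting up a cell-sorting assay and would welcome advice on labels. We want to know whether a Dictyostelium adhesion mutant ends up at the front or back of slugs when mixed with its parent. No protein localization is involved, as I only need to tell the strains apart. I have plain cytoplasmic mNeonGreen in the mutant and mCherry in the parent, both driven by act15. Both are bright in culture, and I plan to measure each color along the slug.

Relabel the mutant with Achilles before mixing anything. Unfused mNeonGreen necessarily has a free C-terminus, and in that form it can lose most of its brightness between growth and the slug stage. Your mutant could appear excluded from slugs that are full of it. In a fusion you could place mNeonGreen ahead of its partner, but a stand-alone marker calls for Achilles. Your 488 nm laser and GFP emission filter will do.

While recloning, consider coaA for more uniform expression, though that promoter will not save mNeonGreen. I would also choose mScarlet-I for the parent, since mCherry can aggregate in slugs, at least when fused.

Reports of the green loss vary between labs, so verify it in your strains. Develop each labeled line alone, including the old green one and an Achilles line with the same vector and promoter. Without changing settings, image growing cells and both ends of around ten slugs. Subtract background and compare the slug-to-growth ratios of median intensity. Begin mixing once each chosen label lights up whole slugs.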